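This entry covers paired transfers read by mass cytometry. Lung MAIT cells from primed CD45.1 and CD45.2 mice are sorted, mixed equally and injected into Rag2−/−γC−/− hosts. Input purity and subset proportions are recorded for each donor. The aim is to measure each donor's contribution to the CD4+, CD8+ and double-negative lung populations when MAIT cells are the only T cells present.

1. Administer anti-CD4 and anti-CD8, 0.1 mg each intraperitoneally, on day 2, because conventional T cells escaping the sort would otherwise expand.
2. Repeat once on day 5 or 6. Longer courses are unvalidated.
3. Analyse all three subsets from day 14 onward. Despite expressing the targets, CD4+ and CD8+ MAIT cells persist in the expanded graft at roughly normal proportions, and overall MAIT frequency changes little.
4. Check each donor's counts and subsets against untreated recipients, because the supporting evidence is narrow and small shifts are possible.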